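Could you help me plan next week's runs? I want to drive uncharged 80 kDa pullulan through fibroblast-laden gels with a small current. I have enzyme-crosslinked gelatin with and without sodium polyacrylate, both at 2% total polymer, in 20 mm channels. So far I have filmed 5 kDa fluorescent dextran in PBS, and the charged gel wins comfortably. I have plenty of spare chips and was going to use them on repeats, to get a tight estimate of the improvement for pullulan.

Spend those chips on bigger tracers first. Repeats would sharpen a number that may miss pullulan's by a factor of around three. Loose as these gels are, a heavy dextran can lose half its mobility in gelatin while overtaking a light one in the polyacrylate mix.

1. Set up 5, 20 and 80 kDa neutral tracers in each formulation, at least in triplicate. Use your fibroblast medium, because PBS may overstate transport.
2. Read the resistance R of each channel. At current I, your field is IR divided by 0.020 m.
3. Film equal powered and unpowered intervals. The difference in front speeds, divided by the field, is the apparent mobility.
4. Quote the improvement separately for every size, and plan around the 80 kDa value. A single figure is justified only if size changes mobility by the same proportion in both gels, within error.

Should the heavy tracer run fastest, check its charge before drawing conclusions, but keep the data. Reports of this behavior are few and do not all agree, so let your own size series decide.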